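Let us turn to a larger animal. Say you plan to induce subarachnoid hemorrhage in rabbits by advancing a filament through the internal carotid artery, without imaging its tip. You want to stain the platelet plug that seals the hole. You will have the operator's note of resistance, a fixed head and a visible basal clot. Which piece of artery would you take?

Most of you would take the bifurcation. But neither resistance nor clot establishes where the filament exited. In mice, it can pierce the proximal intracranial carotid, so a bifurcation sample can miss the tear. In rabbits, treat that as a risk and the site as unknown.

Keeping more artery is the first thing to try, though it isn't proven to recover an intact tear. Take the whole intracranial carotid from its canal, with the start of the middle and anterior cerebral arteries, and section from the proximal end.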